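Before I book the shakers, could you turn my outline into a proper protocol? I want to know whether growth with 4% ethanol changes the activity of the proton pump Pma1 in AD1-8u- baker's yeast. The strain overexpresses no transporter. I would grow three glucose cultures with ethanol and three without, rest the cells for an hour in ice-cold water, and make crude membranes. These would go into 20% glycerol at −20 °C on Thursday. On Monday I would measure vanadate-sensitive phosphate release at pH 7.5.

In crude AD1-8u- membranes, an hour of starvation in ice-cold water followed by storage at −20 °C leaves Pma1 undetectable at pH 7.5. Four days is enough, even with 20% glycerol. In cells with no overexpressed transporter, starvation alone takes about 80% of the activity, and freezing and thawing alone takes about half. On Monday you would be comparing two backgrounds, and they could agree whatever ethanol had done to the pump.

The change that matters most is to your timetable.

1. Harvest straight from the growth medium and break the cells promptly, leaving out the hour in water.

2. Keep the membranes on ice and assay them that day without freezing. If six preparations are too many, process one ethanol culture and one untreated culture on each of three days.

3. Measure the protein concentration and put 3–10 µg in each well. Incubate with Mg-ATP for 60 minutes at 30 °C and pH 7.5.

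4. For every preparation, run replicate wells with no inhibitor, with 400 µM vanadate, with 40 µM oligomycin, and with both. Keep all readings within your phosphate standards.

5. Convert each reading to a rate by dividing nanomoles of phosphate by minutes and by milligrams of protein.

6. Calculate Pma1 activity as the rate with oligomycin minus the rate with both inhibitors. Vanadate also blocks other enzymes, so vanadate sensitivity alone would count some background as pump activity. Oligomycin-resistant transporters can still inflate the corrected figure.

7. Report any difference that lies within replicate scatter as undetectable. If even the fresh, untreated samples are weak, check the preparation first, and then try pH 6–6.5, which is nearer the pump's optimum.

You can freeze the leftovers for protein assays or denaturing gels, since neither needs active enzyme. Book the shakers and the plate reader for the same days, and compare the ethanol and untreated cultures using the fresh rates.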